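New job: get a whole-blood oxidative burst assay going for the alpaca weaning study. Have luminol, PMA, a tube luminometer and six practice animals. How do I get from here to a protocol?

Start with a standard recipe, then use the six animals to settle dilution, dose and timing. Collect into lithium heparin, keep the blood at room temperature and run it within two hours. Take an EDTA tube for neutrophil counts, with a smear check, because alpacas' small elliptical red cells can confuse analysers.

For a 500 µl reaction, use blood at 1:50 final and 100 µM luminol in HBSS with calcium and magnesium but no phenol red. Warm for ten minutes at 37°C, add PMA to 1 µM, and read every two to three minutes for an hour, keeping tubes warm between readings. Run duplicates alongside DMSO controls and a cell-free blank. Freeze both reagents as single-use DMSO stocks, protected from light.

In the first session, compare blood at 1:20, 1:50 and 1:100 against 0.1, 1 and 5 µM PMA on two animals. Choose a dilution with a strong signal and the lowest dose giving a near-maximal response. Next, test the same blood after one, two and four hours to set your handling limit. Finally, run all six on three days, aiming for duplicates within about 15%. If PMA stays weak, try opsonised zymosan at 1 mg/ml or washed leukocytes.

Report control-subtracted area under the curve per neutrophil, since weaning stress shifts counts. Before fixing the protocol, try it on a cria of weaning age and time how many tubes you can manage, as that sets your daily sample limit.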